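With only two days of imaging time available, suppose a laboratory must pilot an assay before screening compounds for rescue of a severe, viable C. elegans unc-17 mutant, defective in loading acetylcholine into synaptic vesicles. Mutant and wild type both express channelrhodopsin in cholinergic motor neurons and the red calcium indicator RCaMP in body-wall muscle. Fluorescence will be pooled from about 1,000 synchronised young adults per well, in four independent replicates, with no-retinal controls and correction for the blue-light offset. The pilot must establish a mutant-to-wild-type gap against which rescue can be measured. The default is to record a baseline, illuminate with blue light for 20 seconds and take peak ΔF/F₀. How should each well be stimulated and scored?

Pooling 1,000 animals should average out individual variation, and the no-retinal controls and offset correction address direct effects of blue light. The larger question is whether peak fluorescence reports the step that is defective.

UNC-17 fills vesicles, and a viable mutant retains some activity. At rest, vesicles have time to accumulate transmitter even through a slow transporter, so the first response draws on the best-filled supply. Strong, synchronous stimulation may then push muscle calcium or RCaMP towards its ceiling despite reduced release. Chronically deprived muscle may also be more responsive, and lower resting calcium would inflate ΔF/F₀. The mutant's severity therefore does not guarantee a smaller peak.

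Sustained demand should be more revealing. A terminal holding a few hundred vesicles and releasing of the order of ten per second would turn over its supply in tens of seconds. After that, output depends increasingly on recycling and refilling, where the mutant should fall behind. Twenty seconds may only begin to expose this, and a peak score would discard the decline anyway.

Longer illumination brings bleaching and channelrhodopsin desensitisation. However, both strains share these proteins and the light dose, so neither should readily create a mutant-specific decline. Time is no obstacle either, since even 16 wells at three minutes each take under an hour. A longer trace also contains the default measurement, so nothing is lost if the peaks do differ.

I recommend recording a baseline, then stimulating each well once with continuous blue light for about two minutes. Score the mean corrected ΔF/F₀ over the final 30 seconds as a fraction of the early peak, expecting the mutant to sustain less. Report both unnormalised values alongside it, so that a compound that merely lowers the peak is not mistaken for rescue.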